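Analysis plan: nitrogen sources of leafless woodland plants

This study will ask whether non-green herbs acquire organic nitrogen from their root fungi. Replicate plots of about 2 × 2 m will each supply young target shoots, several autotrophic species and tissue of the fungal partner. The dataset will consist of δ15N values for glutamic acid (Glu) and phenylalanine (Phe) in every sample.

Phe in fungus-fed plants can lie roughly 10–20‰ above its source, whereas Glu retains the already elevated fungal value. Their difference consequently resembles an autotroph's, so trophic position will not decide the outcome.

For each amino acid, we will compute target minus plot autotroph mean, and target minus fungus. We will consider uptake supported if both enrichments over autotrophs clearly exceed reference variation and Phe shows the greater enrichment over the fungus. Because the expected offsets are thinly documented, we will check conclusions against bulk isotopes and nitrogen concentration.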